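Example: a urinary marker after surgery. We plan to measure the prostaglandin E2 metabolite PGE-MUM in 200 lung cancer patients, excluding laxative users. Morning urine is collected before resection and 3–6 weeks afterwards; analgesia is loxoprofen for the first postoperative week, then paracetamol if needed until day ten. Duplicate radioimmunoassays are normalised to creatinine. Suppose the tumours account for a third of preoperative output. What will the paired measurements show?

Let's set each patient's preoperative output at 100, with 33 from the tumour and 67 from everything else. Resection should leave 67, provided that the background and the creatinine denominator are comparable at both visits.

First we consider loxoprofen, which does suppress prostaglandin synthesis. It is a reversible inhibitor with a half-life of an hour or two, and it stops at least two weeks before our earliest sample. Paracetamol stops at least eleven days before. The metabolite clears quickly too, so neither drug should leave a meaningful effect.

Next, healing could raise the background. To erase the fall, it would have to add half again to the body's whole non-tumour output. That is conceivable in the first days, or with pneumonia or empyema, but unlikely after three to six weeks of ordinary recovery. A small residue could blunt the decline in the earliest samples.

Finally, creatinine corrects for dilution, but muscle loss after surgery could reduce its excretion. A rough 5–10% reduction would move our 67 to about 70–74. It would take a loss of a third to cancel the change, far beyond what we would expect.

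So we should see PGE-MUM fall in most patients, on average by about a third or slightly less, to roughly 65–75% of the preoperative value. Individual pairs will scatter with tumour contribution and day-to-day variation, and the values will settle at the normal body background. The decline can reasonably be attributed to removing the tumour, with the scheduled analgesics long gone.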